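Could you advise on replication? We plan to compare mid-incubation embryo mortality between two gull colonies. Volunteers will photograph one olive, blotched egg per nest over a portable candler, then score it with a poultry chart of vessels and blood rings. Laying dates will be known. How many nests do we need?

Dependence between siblings is the usual concern, but one egg per nest removes it. What unsettles the calculation is that survival has to be proved by something faint behind a marked surface. When such a sign is hidden, it is recorded as missing, and more sampling only makes the wrong estimate more precise.

Blotches and photography probably conceal vessels, so I suspect your chart will inflate mortality. If one colony lays darker eggs, it could even create a difference.

Settle the scoring before the sample size. In crested ibis, the best-supported cue for beginners is the air-cell boundary photographed from the blunt end: sharp suggests life, and blurred suggests death or infertility. That needs checking in gulls. Photograph pilot eggs repeatedly from both ends, follow their fates, and use those that hatch to learn when the border becomes dependable. Have volunteers score fresh images blind, without treating absent vessels as death. Then put each scorer's error rates for living and dead embryos into your power calculation.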